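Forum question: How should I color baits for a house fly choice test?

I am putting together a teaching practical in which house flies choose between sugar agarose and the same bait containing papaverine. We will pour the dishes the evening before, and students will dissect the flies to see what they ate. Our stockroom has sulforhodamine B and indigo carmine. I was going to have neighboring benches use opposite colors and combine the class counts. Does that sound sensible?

Best answer: A gut color arises when a fly swallows dye and that dye stays visible until scoring. Papaverine food can reduce the visibility of indigo carmine over time, erasing the record of a meal. Benches with blue papaverine could mistake drug feeders for nonfeeders and mixed feeders for sugar-only feeders. Your combined counts would overstate avoidance and understate feeding.

Give every bench papaverine bait with 0.5 mg/mL sulforhodamine B and plain bait with 0.25 mg/mL indigo carmine. Vary only which side each goes on, and add dishes of red against blue sugar to measure color preference.

Have students calculate (red − blue)/(red + blue + purple), where a value below zero means avoidance. They should also report the share of flies with any color and exclude dishes below half.

This advice comes from a qualitative observation in two-hour assays, and the speed of fading is unknown. Before class, make both colors with and without your top dose, and inspect them fresh and after overnight storage plus the feeding period. Also feed each bait alone and dissect, remembering that pale guts can simply mean small meals.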